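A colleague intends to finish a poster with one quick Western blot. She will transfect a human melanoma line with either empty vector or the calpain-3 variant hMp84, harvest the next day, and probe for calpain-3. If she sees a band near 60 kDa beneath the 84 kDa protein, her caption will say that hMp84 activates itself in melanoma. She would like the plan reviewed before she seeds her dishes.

The plan cannot support that caption. In melanoma cells, overexpressed hMp84 gives much the same fragments when its active site is disabled. Empty vector shows that a band depends on the plasmid, but says nothing about what cut the protein. She should transfect sequence-verified C42S hMp84 into the same line in parallel, keep both attached and floating cells because the wild type causes detachment, and compare evenly loaded lanes on one gel. She should expect the 60 kDa band in both lanes and caption it as a fragment that forms without hMp84's own activity.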